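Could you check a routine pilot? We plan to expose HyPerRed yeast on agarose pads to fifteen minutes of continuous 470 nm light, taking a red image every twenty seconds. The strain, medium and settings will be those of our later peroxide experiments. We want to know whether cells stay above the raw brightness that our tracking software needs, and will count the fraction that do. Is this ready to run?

You are shining the stimulus on the sensor itself, which causes trouble when a change in the sensor's condition is read as a change in what it detects. Sustained blue light bleaches HyPerRed, so its fluorescence can fall after a couple of minutes even while peroxide rises. A peroxide measurement therefore needs dividing by the insensitive C199S variant at matching times and intensities.

Your pilot, though, infers nothing about peroxide. The cells will probably fade, but the software depends on their actual brightness, whatever mixture of oxidation and bleaching produces it. Run it as written, and report the fraction whose uncorrected signal stays above the threshold through the last frame.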